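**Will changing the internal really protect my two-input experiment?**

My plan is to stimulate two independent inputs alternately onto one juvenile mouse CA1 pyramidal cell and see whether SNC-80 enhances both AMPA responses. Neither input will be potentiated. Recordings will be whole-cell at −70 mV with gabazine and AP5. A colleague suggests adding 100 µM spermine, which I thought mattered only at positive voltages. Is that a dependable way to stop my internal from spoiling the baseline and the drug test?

**Accepted answer**

Yes. For these cells and this drug, 100 µM spermine steadies the baseline and preserves the response, and it does matter at −70 mV.

Leave it out and EPSCs can grow to over twice their starting size within roughly ten minutes. You get a convincing plateau on which SNC-80 seems to do nothing, although with spermine it enhances the currents even in gabazine. A second input offers no protection, because both end on the same dialyzed cell.

Use the full amount in every treatment group, since spermine also affects other channels. As little as 10 µM can stop the growth, but opioid enhancement hasn't been established at that level. Set each input to around 20% of its maximum, follow both from break-in, and compare their first 30 seconds with minutes 10–15 before adding 1 µM SNC-80.

Opioid results do vary between labs for unknown reasons, so confirm the difference with some interleaved spermine-free cells in the same blockers. Base your comparison of the two inputs on the cells that received spermine.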